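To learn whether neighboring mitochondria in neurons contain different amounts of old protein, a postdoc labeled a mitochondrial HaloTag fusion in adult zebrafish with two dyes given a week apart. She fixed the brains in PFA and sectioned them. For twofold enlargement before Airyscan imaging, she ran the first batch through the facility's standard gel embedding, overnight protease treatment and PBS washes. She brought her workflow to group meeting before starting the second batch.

The most useful change is to remove the digestion. Protease can sever a dye-bearing fragment from the part of the protein tied to the gel, so a dim mitochondrion might reflect handling as well as turnover. Switching to hot SDS could also release protein. Neither loss has been quantified, and a twofold target may require neither treatment.

For the next batch, she should anchor sections for 1 hour with 0.033 mg/ml acryloyl-X in PBS. Next comes 30 minutes of shaking on ice in a PBS solution of 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 20 µg/ml 4-hydroxy-TEMPO and 2 mg/ml each of APS and TEMED. After polymerization in chambers for 1 hour at 37°C, the trimmed gels go immediately into pure water for three 1-hour washes at room temperature. Intact brain in this formulation swells only about twofold, and using PBS would leave mitochondria harder to separate.

She can then flatten each gel in a glass-bottom well under a coverslip held by four dabs of silicone grease. Precoating with 0.2 mg/ml poly-L-lysine containing 1:500 Photo-Flo helps if gels slide. Airyscan imaging should use a 40×/1.2 water objective at about 57 × 57 × 230 nm per voxel. She should align the channels, outline the mitochondria and subtract nearby background, then convert each color to concentration using standards recorded at the same settings.

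One section should go through first, because the recipe was established in mouse brain and laboratories disagree about how well unsoftened tissue tolerates water. Landmarks measured before and after will give the expansion factor, and inspection will reveal cracks or distortion. To judge retention, she should sum background-subtracted signal over the same anatomical region, since the volume grows about eightfold. If her tissue is too tough or heavily fixed, softening may prove necessary, with its own retention check.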